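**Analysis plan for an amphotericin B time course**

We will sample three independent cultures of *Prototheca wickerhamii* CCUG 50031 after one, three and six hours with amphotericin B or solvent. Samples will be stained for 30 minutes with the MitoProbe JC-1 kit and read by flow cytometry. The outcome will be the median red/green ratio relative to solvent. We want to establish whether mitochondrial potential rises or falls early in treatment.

Interpretation will be conditional on a CCCP control acquired with the solvent control at every time point. With this strain and protocol, CCCP can markedly increase the ratio although it should dissipate the potential. The reason is unknown, and an increase under amphotericin B could therefore be mistaken for hyperpolarization.

A pilot will compare vehicle with 5, 20 and 50 µM CCCP, with dye-free samples and separate plots of each channel. Should the ratio not fall, we will check the reagents and cytometer with normally responding cells. If only the alga fails, we will try altered loading or a second probe. Both are unproven here and will need their own uncoupler controls.

We will assign a direction only in runs where CCCP clearly lowers the ratio and treated cells are intact and show no drug fluorescence. We will neither invert the scale nor use "consistent with hyperpolarization" for the other runs. Those will be reported as fluorescence changes, with their control results, indicating at most a possible mitochondrial perturbation of unknown direction.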